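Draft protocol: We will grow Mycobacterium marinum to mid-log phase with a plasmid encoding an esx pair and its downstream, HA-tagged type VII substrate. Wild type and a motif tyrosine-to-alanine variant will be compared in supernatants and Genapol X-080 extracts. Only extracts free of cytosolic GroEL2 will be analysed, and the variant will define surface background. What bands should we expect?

Comments: Lysis is the usual worry, but your GroEL2 criterion covers it.

Less secure is the assumption that one substitution stops an entire process. Nominally inactive components often go on contributing signal. A fly nerve-terminal reporter, for instance, can stain a brain region where it should be off, possibly because it is expressed without its activator.

Here, any export that survives the substitution would be scored as background, hiding surface localisation. Expect the variant to vanish from the supernatant, but be prepared for a Genapol band as strong as wild type. That split is an unexplained property of one substrate with its own esx pair, so yours needs checking. Removing the pair is the better-supported control.

1. Delete both esx genes from the plasmid, retaining the promoter and the substrate's ribosome-binding site, coding region and tag.
2. Blot whole cells, supernatant, extract and extracted pellet.
3. Probe endogenous PE_PGRS surface proteins to confirm that extraction works.
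4. Accept the deletion if cells contain substrate while supernatant and extract both lack it.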